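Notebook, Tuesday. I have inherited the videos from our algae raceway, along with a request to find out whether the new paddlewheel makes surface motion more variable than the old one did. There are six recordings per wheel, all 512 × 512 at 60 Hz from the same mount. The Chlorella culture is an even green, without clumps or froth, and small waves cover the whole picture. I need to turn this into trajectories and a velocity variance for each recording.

These pictures form when light reflects off slopes that continually rise, merge and flatten. So my features will be short-lived glints that all resemble one another. My instinct is to give a Kanade-Lucas-Tomasi tracker a small window to limit deformation, but that patch could fit the wrong wave. Even the stock 31-pixel window with three pyramid levels can jump badly, and I would be blaming the paddlewheel for tracking errors.

1. I will use a 129 × 129 window and one pyramid level. This matters most. Many waves together should identify a location, and without coarse levels the search stays in the neighbourhood. I can tolerate the longer run time.

2. I will allow a forward-backward discrepancy of 8 pixels. The 0.25 I would use on solid things could leave me with only a minority of tracks.

3. I will find minimum-eigenvalue features in the central frame of each interval and follow them for 32 frames in both directions, which catches more fleeting ones. Repeating this on many frames should supply enough complete trajectories.

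4. Before the full run, I will try windows of 31, 65 and 129 on a few seconds of video, since the recommended size is a qualitative judgement from little footage. For each, I will watch the overlaid points, search for single-frame speed spikes and note the fraction surviving. A smaller window wins only if false jumps are equally scarce. I will add a level only if the waves really outrun the points.

5. I will take v(t) = x(t+1) − x(t), subtract the mean pooled over all trajectories in that recording, and average the squared residuals. Centring tracks individually would also distort any later autocorrelation.

My report must say that this is image motion, which may differ from culture flow. Fine movements get averaged away, overlapping windows are dependent, and keeping only successful tracks probably biases the variance downward.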